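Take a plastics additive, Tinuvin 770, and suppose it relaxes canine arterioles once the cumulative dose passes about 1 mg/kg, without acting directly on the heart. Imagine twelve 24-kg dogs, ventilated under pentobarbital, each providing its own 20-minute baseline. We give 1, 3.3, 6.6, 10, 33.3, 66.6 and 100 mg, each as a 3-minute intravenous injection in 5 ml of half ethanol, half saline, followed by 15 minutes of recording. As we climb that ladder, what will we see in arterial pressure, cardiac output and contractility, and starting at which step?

Arterial pressure is roughly cardiac output multiplied by peripheral resistance, and arterioles supply most of that resistance. Relaxing them lowers pressure, eases ejection and prompts a sympathetic reflex, which pentobarbital blunts. Our threshold is about 24 mg per dog, and our running totals are 1, 4.3, 10.9, 20.9, 54.2, 120.8 and 220.8 mg. The fourth injection therefore leaves us just short, at 0.87 mg/kg, while the fifth takes us to 2.3 mg/kg.

Could the ethanol produce a response of its own? Each injection contains about 2 g, or 0.08 g/kg, delivered slowly. Allowing for distribution and metabolism, we would reach roughly 0.5 g/l in blood by the fifth step and 0.7 g/l by the last. Those levels have only minor effects on pressure, contractility and rhythm. Ethanol also accumulates in equal increments, so it would not explain a distinct fall after four uneventful injections.

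We should thus stay near baseline through the 10 mg step and see **the first clear fall in arterial pressure at the fifth injection, 33.3 mg**. Diastolic and mean pressures should fall further at 66.6 and 100 mg, unless dilation has already reached its maximum. Cardiac output should hold or rise modestly as afterload drops. Contractility should be preserved or slightly increased by the reflex, although a load-dependent index such as peak dP/dt may dip at low pressures without any weakening of the muscle.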